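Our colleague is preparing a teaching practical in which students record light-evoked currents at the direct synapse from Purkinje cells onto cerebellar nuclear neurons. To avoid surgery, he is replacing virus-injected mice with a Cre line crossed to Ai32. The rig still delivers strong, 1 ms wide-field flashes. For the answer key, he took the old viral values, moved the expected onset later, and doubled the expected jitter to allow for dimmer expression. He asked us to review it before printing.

The later onset is reasonable, but the doubled jitter should go. Lower expression plausibly makes axons take longer to reach threshold. Under a strong flash, however, they should take about the same extra time on every trial, and summation over many axons should smooth the remaining variation. Adding a constant to every latency moves the mean without changing the standard deviation. As written, the key could make students doubt perfectly good recordings, or accept scatter caused by poor stimulation.

The revised key should show a later mean for Ai32 and equally low jitter for both preparations, with overlapping points. He should take the size of the delay from pilot slices. For each cell, he should measure from flash onset to current onset in individual sweeps, then calculate the mean and standard deviation separately.

This expectation rests on limited evidence from a striatal pathway, so those pilots should also confirm it in the cerebellum. If he sees failures or broad scatter, he should vary the light power to check for marginal stimulation.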